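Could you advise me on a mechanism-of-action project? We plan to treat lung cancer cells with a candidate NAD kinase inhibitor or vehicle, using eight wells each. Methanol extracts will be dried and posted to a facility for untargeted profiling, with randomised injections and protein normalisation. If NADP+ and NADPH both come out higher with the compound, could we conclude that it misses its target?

What catches my attention is the journey between harvest and measurement, with nothing chosen to protect the molecules you care about. Mixtures keep reacting after we consider them finished. In DNA preparation, a polymerase left in a cooled reaction extends spare primers into double-stranded products that were absent when the intended step ended.

Your extracts are the unfinished reaction, in which the two cofactors probably degrade and interconvert. If the compound alters extract chemistry so that controls lose more, a real fall could appear as a rise, and you would abandon a working inhibitor. The error could also run the other way, and randomisation won't remove it.

So no: an untargeted panel can give the wrong sign for this pool, even when both peaks agree. Look for contradictions among precursors and products of NADP-dependent reactions, then repeat with fresh wells. Add cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, leave three minutes on ice, and neutralise with about 9 µL of 15% ammonium bicarbonate per 100 µL. Judge the compound on same-day targeted LC-MS, with a fresh calibration curve for each form.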